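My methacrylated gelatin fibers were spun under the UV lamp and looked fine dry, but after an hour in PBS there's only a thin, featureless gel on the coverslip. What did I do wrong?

Most likely the fibers were undercrosslinked, since brief UV exposure in air does little to dry GelMA. Check these in order:

1. The cure may be too short. Immerse the mat in ethanol with 1% Irgacure 2959 and expose it at 365 nm, around 10 mW/cm², for 10 to 20 minutes. Including 5 to 10% water helps the chains react without dissolving.
2. The lamp may not suit your initiator. At 395 to 405 nm, use LAP.
3. Methacrylation may be low. If a 10% solution with initiator won't photocure into a gel that survives 37 °C, try another batch.

Swollen fibers can be nearly invisible, so first check your coverslip under phase contrast. If properly cured mats still fuse, crosslink with EDC/NHS in ethanol.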